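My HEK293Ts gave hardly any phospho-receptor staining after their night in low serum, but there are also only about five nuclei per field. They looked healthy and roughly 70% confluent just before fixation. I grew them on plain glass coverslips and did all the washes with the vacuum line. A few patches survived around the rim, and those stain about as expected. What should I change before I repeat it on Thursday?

You're almost certainly washing the cells off. HEK293Ts barely grip plain glass, especially after low serum, and the normal staining in the surviving patches suggests your antibody is fine. Coating and gentler handling are the two changes that matter most.

1. Coat the coverslips with 0.1 mg/mL poly-D-lysine for an hour at room temperature, rinse three times with sterile water, and let them dry. Poly-L-lysine also works if that's what you have.

2. Seed on Tuesday at roughly 20 to 25% confluence, so they have a full day to attach before going into warm low-serum medium on Wednesday evening. Aim for 60 to 70% at fixation, since dense cultures peel off in sheets.

3. Put the vacuum line away. Tilt the plate, remove liquid with a P1000, and add the next solution slowly down the wall. Leave a little behind each time so the cells stay wet.

4. Skip the PBS rinse before fixation. Add an equal volume of warm 8% formaldehyde directly to the medium, giving 4%, and leave it for 15 minutes. If you only have 4%, gently remove most of the medium and add that. Any ligand should likewise go in as a small concentrated addition.

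5. Keep your permeabilization and antibody conditions, but do the washes as three five-minute soaks without rocking. When mounting, lower the coverslip without sliding or pressing it.

Check a coverslip under phase contrast after fixation, after permeabilization and after the final wash. That tells you exactly where any loss happens, and can save you putting antibody on empty glass. Seed a couple of spares too.

If they still lift, try fibronectin at about 10 µg/mL over the polylysine, or shorten starvation to four hours, checking that the baseline stays low enough. You could include both on spare coverslips this Thursday. A coated glass-bottom plate is another good fallback, because you can stain and image without moving anything.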